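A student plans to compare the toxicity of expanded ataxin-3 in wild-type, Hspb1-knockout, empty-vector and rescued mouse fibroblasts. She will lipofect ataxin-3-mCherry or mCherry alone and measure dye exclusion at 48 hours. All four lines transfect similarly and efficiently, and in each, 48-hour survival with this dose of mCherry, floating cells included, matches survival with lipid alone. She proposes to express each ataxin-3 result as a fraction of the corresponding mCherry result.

**1. When does dividing by a tag-only plasmid distort a comparison between lines?**

It does so when that plasmid itself injures some of them. SerpinB2-knockout fibroblasts bearing an empty GFP vector lose viability with mCherry alone, whereas their SerpinB2-restored counterparts do not. The division then conceals injury common to tag and test construct, as well as its rescue. Such panels need each line's reagent-only wells as the reference.

**2. Which detail settles the matter for this student?**

Survival with mCherry equals survival with lipid alone in every line she will use, including both derivatives. That holds at her dose and end point, with detached cells counted and enough cells transfected for harm to be visible. Her denominator contains no toxicity that could cancel out.

**3. What should she calculate?**

She should take viability with ataxin-3-mCherry ÷ viability with mCherry for each line. The tag is the better matched reference because those cells also receive DNA and express a protein. She should compare these fractions across independent transfections, just as she proposed.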